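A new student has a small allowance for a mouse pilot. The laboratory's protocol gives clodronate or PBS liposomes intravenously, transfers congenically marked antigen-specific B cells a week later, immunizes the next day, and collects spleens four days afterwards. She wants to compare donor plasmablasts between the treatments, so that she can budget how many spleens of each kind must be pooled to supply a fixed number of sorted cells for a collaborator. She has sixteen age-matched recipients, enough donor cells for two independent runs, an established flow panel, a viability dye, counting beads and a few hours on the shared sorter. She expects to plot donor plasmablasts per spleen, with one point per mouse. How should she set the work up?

For the pooling budget to work, donor cells must engraft, respond, be recognized by the panel and finally arrive alive in a collection tube. The planned plot covers all but the last of these steps.

Direct harm to donor cells from clodronate is unlikely, since the liposomes clear from the circulation well within a week. Splenic macrophages will have recovered unevenly, with marginal zone populations probably still missing, and this could shift the response in either direction. That complicates any account of mechanism, but it is part of the treatment being budgeted for. Day four might miss the peak, yet it is the day on which the collaborator's cells will be collected. Differences in spleen cellularity would distort percentages, which the counting beads take care of.

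The beads, however, estimate how many plasmablasts are in the suspension, and the collaborator needs a number after sorting. Plasmablasts are fragile and likely to be rare, so coincidence aborts, time in the queue and damage during collection could remove a large share. Losses may also differ between treatments if clodronate changes plasmablast frequency or the amount of debris. Some loss is nearly certain, while a difference between treatments is only a possibility. Either way, an accurate plot could lead her to order too few mice, and the sorter's own tally would not reveal the whole shortfall.

She should run two independent experiments, each with four clodronate and four PBS recipients, and plot bead-based counts per mouse as intended. Her sorter hours should go to sorting a known fraction of each treatment's pooled spleens in each run, using the settings intended for the real collection, then recounting the collected cells with beads and viability dye. Applying each treatment's measured recovery to the lower end of its per-mouse counts will give the yield per spleen on which to budget.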